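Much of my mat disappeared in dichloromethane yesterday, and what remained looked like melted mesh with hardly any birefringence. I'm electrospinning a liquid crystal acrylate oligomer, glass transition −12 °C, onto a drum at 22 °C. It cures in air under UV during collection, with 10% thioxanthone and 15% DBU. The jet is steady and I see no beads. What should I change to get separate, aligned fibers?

Heat the drum surface to around 50 °C with an infrared lamp, after confirming that this is below your uncured material's clearing point. Dissolution, merging and faint birefringence together suggest undercuring. The melted appearance invites cooling, yet these strands stay fluid until they gel, and warming seems to hasten gelation more than it hastens their collapse.

Your initiator loadings are reasonable, so retain them. Set the chamber to about 26 °C, the 365 nm intensity to 0.4 W/cm² and the surface speed to about 8 m/s. Collect one mat with the heater on and another with it off. Put both through your solvent wash, then judge outlines by electron microscopy and orientation between crossed polarizers. The case for heating is qualitative and narrow, so you need this check.

If curing still lags, increase the supply of reactive ends by using shorter diacrylates branched with a tetrathiol. Keep twice the moles of tetrathiol, divided by the moles of diacrylate, under 0.5. Finally, confirm promising mats with X-ray scattering and unloaded heating and cooling cycles.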